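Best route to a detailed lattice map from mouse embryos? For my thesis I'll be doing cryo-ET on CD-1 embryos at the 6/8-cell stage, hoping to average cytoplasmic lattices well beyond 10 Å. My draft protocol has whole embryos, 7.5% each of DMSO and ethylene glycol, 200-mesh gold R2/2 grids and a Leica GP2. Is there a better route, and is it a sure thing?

Switch to single blastomeres at 2.33% of each. Your draft suits architecture at around 10 Å, but separated cells provide more lamellae per embryo, better contrast and equal resolution from fewer particles.

After zona removal, use 0.5% trypsin with 1 mM EDTA for at most 2 minutes at 37°C. Quench in 4% BSA with 0.5 mM EDTA and disperse with a 50 µm pipette. Move the cells through KSOM with 1.75% of each cryoprotectant, then 2.33%, spending 3 minutes in each. Don't skip the second bath, or vitrification will be incomplete. Leave gaps between cells, blot for 6 seconds, and plunge within about 10 minutes of beginning dissociation.

Is it a sure thing? Vitrification is reliable with your cells, grids and freezer, and the lattices survive dissociation. A particular resolution is not guaranteed. Cutting the dose probably helps the images, but a good deal of the advantage could belong to imaging hardware and milling. You get the extra lamellae regardless, so dissociate, freeze at 2.33% and use automated milling.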